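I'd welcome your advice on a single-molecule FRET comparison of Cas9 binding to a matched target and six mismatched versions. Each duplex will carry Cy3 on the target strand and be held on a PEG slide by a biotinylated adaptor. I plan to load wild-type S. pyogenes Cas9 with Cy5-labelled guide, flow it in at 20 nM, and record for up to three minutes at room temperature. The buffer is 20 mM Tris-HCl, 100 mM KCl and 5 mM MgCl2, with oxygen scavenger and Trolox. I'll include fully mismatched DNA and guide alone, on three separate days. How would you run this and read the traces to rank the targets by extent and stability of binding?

Run it as planned with wild-type Cas9. Rank extent of binding by the plateau fraction of DNA in the high-FRET state, and stability by bound dwell time.

With magnesium present, Cas9 will cut the matched target and probably some mismatched ones. That would distort the ranking if cutting released the labelled DNA or the enzyme during observation. However, Cas9 holds both cleaved ends, typically for hours under mild conditions, and the target strand carrying your Cy3 stays paired with the guide. Over three minutes at room temperature, a cut molecule will remain tethered and correctly count as bound.

Preassemble Cas9 and guide for about ten minutes, and start recording just before flowing them in to capture arrival times. Once binding levels off, take short movies of fresh fields for FRET histograms. Select single Cy3 spots, use the fully mismatched and guide-only controls to set background, and apply identical thresholds and acceptor-labelling corrections to every target.

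Assign unbound, high-FRET and any intermediate states in each trace. Unbound waiting times give the association rate, while survival curves of bound dwells give lifetimes. Keep brief sampling events separate from stable binding. Measure bleaching under the same illumination, and treat dwells ended by bleaching or the end of the movie as censored. Targets that stay bound throughout get a lower limit on lifetime and should be reported as tied for stability. Use the three days as your replicates.

Expect the matched target to show high occupancy and almost no dissociation. A few PAM-distal mismatches should look much the same, because enough pairing remains to hold the complex. Mismatches in the PAM-proximal seed interrupt R-loop formation early, so those targets should rank lowest, with low occupancy and mostly brief visits.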